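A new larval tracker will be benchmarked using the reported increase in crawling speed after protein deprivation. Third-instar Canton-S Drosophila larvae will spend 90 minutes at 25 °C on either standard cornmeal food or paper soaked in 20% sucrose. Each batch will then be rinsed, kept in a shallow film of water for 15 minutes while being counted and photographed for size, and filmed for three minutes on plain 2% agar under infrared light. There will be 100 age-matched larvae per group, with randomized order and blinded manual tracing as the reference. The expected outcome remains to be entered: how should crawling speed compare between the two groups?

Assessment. The forecast depends on whether the state that makes sucrose-treated larvae crawl faster is still present when filming begins. Body size could affect speed, but 90 minutes allows little divergence between age-matched animals, and the photographs will reveal any difference. Sugar on the cuticle could alter traction, but rinsing removes it and both groups crawl on the same agar. The controls also go without food during counting, which may narrow the contrast, although 15 minutes of fasting is slight beside the other group's 105 minutes without protein.

The sucrose concentration needs closer attention. A 20% solution is about 0.6 molar, with roughly twice the osmotic strength of larval haemolymph. Larvae lying in it and ingesting it are therefore likely to lose water as well as access to protein. Over only 90 minutes, a third instar with a substantial fat body and circulating storage proteins is fairly well buffered against amino acid shortage, whereas an osmotic deficit can develop quickly. Faster crawling attributed to protein hunger could thus be largely a response to dehydration.

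That makes the holding step a treatment in its own right. Fifteen minutes in shallow water supplies no protein, but it lets the larvae drink and plausibly restores much of the lost fluid just before measurement. A response driven by protein need should survive this, while one driven by water loss should fade. Randomization and blinding cannot preserve it, and an accurate tracker could then appear to have missed the benchmark.

The entry should therefore predict little or no speed difference between the groups under the protocol as written. Confidence is moderate, since neither the osmotic contribution nor the speed of recovery has been measured here. To give the benchmark a fair chance, additional batches from both diets should be filmed immediately after a brief rinse, with counting and photography afterwards. Tracker accuracy should be judged by agreement with manual tracing, whether or not the diets separate.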